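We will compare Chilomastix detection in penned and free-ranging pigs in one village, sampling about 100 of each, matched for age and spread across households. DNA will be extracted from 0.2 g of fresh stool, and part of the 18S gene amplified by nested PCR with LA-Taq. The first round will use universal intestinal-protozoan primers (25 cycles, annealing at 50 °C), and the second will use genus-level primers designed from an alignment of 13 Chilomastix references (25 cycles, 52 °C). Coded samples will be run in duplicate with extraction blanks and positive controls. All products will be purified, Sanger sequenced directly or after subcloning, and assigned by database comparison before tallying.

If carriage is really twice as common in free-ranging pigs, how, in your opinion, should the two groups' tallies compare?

The free-ranging group should yield about twice as many confirmed positives, for example roughly 40 against 20, although sampling noise and household clustering could move the ratio appreciably, especially if carriage is rare.

New genus-level primers might amplify related protozoa at these permissive annealing temperatures. However, that would inflate the tallies only if bands were scored as infections. Here every product is sequenced and identified before counting, and 18S sequence readily separates Chilomastix from other genera, so off-target products will drop out. A single stool sample will miss some light infections, but similar sensitivity in both groups lowers both counts while preserving the ratio. The design suits the comparison.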